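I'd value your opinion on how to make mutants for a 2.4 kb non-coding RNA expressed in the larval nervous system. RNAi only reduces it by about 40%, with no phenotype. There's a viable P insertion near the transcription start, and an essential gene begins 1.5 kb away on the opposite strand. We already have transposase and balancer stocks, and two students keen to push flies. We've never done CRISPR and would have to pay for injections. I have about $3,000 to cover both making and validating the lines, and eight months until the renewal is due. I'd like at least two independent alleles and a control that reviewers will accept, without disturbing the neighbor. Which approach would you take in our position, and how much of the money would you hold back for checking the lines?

I would use CRISPR and hold back about $1,200 for validation. Imprecise excision gives infrequent deletions with uncontrolled endpoints, a poor gamble beside an essential gene. The remaining $1,800 should cover constructs and two injections if your students screen, but get quotes.

1. In month one, design two deletions with different guide pairs, one removing the promoter and first exon, the other most of the transcript. Stay as far from the neighbor as possible, and sequence the targets in the injection stock first.
2. In months two to four, have nos-Cas9 embryos injected, about 200 per design, then screen progeny by PCR and balance. Keep unedited chromosomes from the same crosses as controls.
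3. In months five and six, sequence the junctions, measure both genes by RT-qPCR in larval brains, and test complementation against a lethal allele of the neighbor.
4. Use the remaining time to phenotype the alleles in trans, which avoids most second-site effects.

Reviewers may ask whether the RNA or the deleted DNA matters, so put spare money toward a genomic rescue. If the promoters appear to share regulatory sequence, insert a polyadenylation cassette instead of deleting there. Excision is a cheap fallback, worth starting if you have no founders by month three. If you use it, sequence your chosen alleles and controls across the whole RNA gene and into the neighbor, comparing with the insertion stock, since even a line with a clean site can carry a tiny indel a kilobase or two away.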